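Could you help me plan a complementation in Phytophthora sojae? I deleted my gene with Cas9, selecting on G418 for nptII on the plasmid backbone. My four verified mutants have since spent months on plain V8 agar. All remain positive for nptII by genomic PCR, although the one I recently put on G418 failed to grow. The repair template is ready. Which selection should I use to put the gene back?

G418 will probably serve again. The PCR result seems to rule it out, but a fully silenced nptII gives negligible background, and a fresh copy still confers resistance. The danger is partial silencing, which lets many untransformed cells survive.

1. Plate all four mutants on 50 μg/ml G418 beside wild type and a resistant line. Reject any mutant that grows even weakly.
2. Require undetectable nptII transcript by RT-PCR, with actin and the resistant line as controls.
3. Regenerate protoplasts without plasmid. They must recover well without drug and give no colonies on G418.
4. Transform a passing line with fresh nptII plasmid and your template, selecting at the same concentration. Alter the original guide sites synonymously, since Cas9 and the guide may persist.
5. If the accompanying no-plasmid plates stay empty, purify colonies through single zoospores, genotype them, and compare the restored transcript with wild type.

Evidence for reuse is limited, so validate every recipient this way. If background persists, select with oxathiapiprolin and its resistance marker.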